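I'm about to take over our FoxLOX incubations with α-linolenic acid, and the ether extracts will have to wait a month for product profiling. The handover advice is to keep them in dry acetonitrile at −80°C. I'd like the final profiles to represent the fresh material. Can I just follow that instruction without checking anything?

No, because cold acetonitrile is only a first thing to try, and its ability to preserve these extracts is unproven. What's certain is that they contain a 1:1 pair of 9-methoxy-16-hydroxy trienes after methanol handling.

I'll run one fresh portion by entirely methanol-free LC/MS, then compare portions held equally cold in methanol and dry acetonitrile after minutes and days, watching m/z 323 in negative mode. If the pair forms only in methanol, I'll avoid that solvent. I'll use acetonitrile as long as its profile matches the fresh one, and otherwise analyze new extracts immediately.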